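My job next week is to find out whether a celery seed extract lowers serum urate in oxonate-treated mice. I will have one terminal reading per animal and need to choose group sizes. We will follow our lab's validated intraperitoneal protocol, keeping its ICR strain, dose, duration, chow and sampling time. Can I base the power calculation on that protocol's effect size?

I would worry if we were moving to gavage. One to three days of oral oxonate alone, at 1.5 g/kg twice daily, gives chow-fed ICR mice no detectable plasma rise four hours after dosing. But we are injecting, with every validated condition preserved, so that effect size is the right starting estimate and I need no inosine. Labs differ in their oxonate results, and my usual saline group will confirm ours. I'll size the groups to detect the smallest worthwhile reversal of the established rise and proceed.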